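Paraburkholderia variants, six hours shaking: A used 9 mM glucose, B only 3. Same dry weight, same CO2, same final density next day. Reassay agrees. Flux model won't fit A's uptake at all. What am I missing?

My best bet is that A is oxidising glucose to gluconate, and perhaps 2-ketogluconate, and leaving it in the medium. Many Paraburkholderia have a periplasmic PQQ-dependent glucose dehydrogenase, and the conversion is possible even if your genome has none annotated. Your assay counts that conversion as consumption, but it releases no CO2 and makes no biomass, so the model is being given carbon that is still outside the cells. Using those acids later would explain the matching final densities.

Check the pH of the six-hour supernatants, then measure both acids in both variants. A should be more acidic, although buffering can hide that, and should contain about 6 mM more of the two combined. An enzymatic gluconate kit is quickest but misses 2-ketogluconate. For HPLC, run standards and use UV at 210 nm alongside refractive index, because glucose and gluconate can overlap on common organic acid columns. Until then, treat 9 and 3 mM as upper limits on uptake, which don't tell you which variant took up more.

On the next run, collect filtered supernatants at zero, two, four, six, nine and 24 hours, with extra samples as each variant runs out of glucose. I would expect the acids to rise and then disappear in A. It should also use roughly 3 mmol more oxygen per litre by six hours if the product is gluconate, or 6 if it is 2-ketogluconate.

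If that holds, add periplasmic oxidation, its electron transfer to the respiratory chain, and exchange and uptake reactions for both acids. Constrain secretion with the measured values, so that actual uptake is glucose lost minus acids accumulated, and fit the production and reuse phases separately. Any glucose dehydrogenase and pqq genes, and their regulation, are the first places to look for the difference between variants.

If the acids are absent, measure dissolved organic carbon in the supernatants and subtract the residual glucose. An excess of about 36 mM carbon in A would point to another secreted product, such as other organic acids or soluble exopolysaccharide, which you can check by ethanol precipitation. Stored PHB is a poor explanation because it would count towards dry weight.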